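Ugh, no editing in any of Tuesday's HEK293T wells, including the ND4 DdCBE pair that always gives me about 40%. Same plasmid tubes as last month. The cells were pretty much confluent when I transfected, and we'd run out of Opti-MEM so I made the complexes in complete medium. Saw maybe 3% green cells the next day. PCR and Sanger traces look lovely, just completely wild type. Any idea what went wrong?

Your transfection failed. With 3% green cells, any editing would be below Sanger detection. There are two likely contributors:

1. Complete medium is the main suspect, because serum interferes with complex formation. Plain serum-free DMEM works instead of Opti-MEM, and serum in the wells is fine.
2. Confluent cells take up and express DNA less well. Seed from a freshly split flask to reach 60 to 70% at transfection.

Repeat with the same plasmids and your usual amounts, including the ND4 pair and a GFP-only well. Look for well over half green the next day before committing to a harvest. If the GFP control is still poor, try fresh reagent, then a new vial of cells. Tuesday's wells say nothing about your other constructs, so don't drop any yet.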